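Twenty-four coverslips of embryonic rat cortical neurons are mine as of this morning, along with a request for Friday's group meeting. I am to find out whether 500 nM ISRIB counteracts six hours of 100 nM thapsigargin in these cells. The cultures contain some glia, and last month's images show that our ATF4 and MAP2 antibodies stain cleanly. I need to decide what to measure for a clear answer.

Most people would first look for ATF4 to disappear. That works in HEK293 cells and should work in my glia, but these neurons may keep nearly all their ATF4 while ISRIB brings back some protein synthesis. I could wrongly report no effect.

I'll therefore score both ATF4 and homopropargylglycine labeling in MAP2-positive cells, against vehicle and thapsigargin alone. Parallel HEK293 wells will validate the stock. Separate stressed coverslips get 2 µM GSK2606414, because blocking PERK should suppress the ATF4 that ISRIB spares. Published findings disagree, so I'll confirm this split before presenting it.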